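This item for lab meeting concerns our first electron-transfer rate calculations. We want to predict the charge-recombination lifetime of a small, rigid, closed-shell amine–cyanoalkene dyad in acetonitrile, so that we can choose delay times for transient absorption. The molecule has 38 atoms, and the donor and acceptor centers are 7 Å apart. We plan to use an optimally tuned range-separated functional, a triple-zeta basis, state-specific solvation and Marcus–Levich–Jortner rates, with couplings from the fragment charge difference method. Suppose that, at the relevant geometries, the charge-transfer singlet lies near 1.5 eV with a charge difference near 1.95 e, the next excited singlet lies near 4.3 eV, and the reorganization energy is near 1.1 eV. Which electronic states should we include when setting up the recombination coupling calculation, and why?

Recombination takes the charge-transfer singlet to the closed-shell ground state, so the ground state must be in the calculation. Fragment charge difference is often run between excited states, as for charge separation, and selecting the first two excited roots here would give the coupling for the wrong reaction.

Could two states be too few? That treatment assumes that no locally excited state mixes appreciably with either. Your next singlet lies 4.3 − 1.5 = 2.8 eV above the charge-transfer state, and the charge difference is 1.95 e against an ideal 2 e. Both argue against significant mixing.

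Could the ground state itself be badly described? That would be a concern near a degeneracy or with a strongly twisted alkene, but the molecule is rigid and the gap is substantial at the relevant geometries. If 1.5 eV approximates the driving force, it exceeds the reorganization energy by 1.5 − 1.1 = 0.4 eV. This mildly inverted regime suits Marcus–Levich–Jortner theory and calls for vibrational levels, with no extra electronic states.

Might recombination go through a triplet? At 7 Å, exchange splitting should suppress hyperfine-driven spin conversion, and local triplets of a small amine or rigid cyanoalkene should lie well above 1.5 eV. That channel would also require spin-dependent couplings, which this method does not supply.

Use the ordinary two-state treatment with S0 and the charge-transfer S1, taking both states' charge differences and their transition charge difference at the same geometry and in the same solvent field. I expect direct singlet recombination to dominate and higher singlets to change the coupling little. I am confident in that selection, although the predicted lifetime could be off by an order of magnitude or more, so space your delays logarithmically around it.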